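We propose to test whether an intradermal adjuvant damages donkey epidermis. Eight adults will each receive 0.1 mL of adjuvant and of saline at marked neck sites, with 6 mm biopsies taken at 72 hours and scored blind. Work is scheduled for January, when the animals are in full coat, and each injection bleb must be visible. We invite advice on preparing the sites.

Reviewer's comment: Whatever exposes the skin will also act on your reference sites, and a reference that shares the response cancels it. In worm embryos, the supposedly passive tracer dextran gathers at the division spindle, for unknown reasons, so dividing by its signal can erase real protein enrichment there. Injured saline sites could likewise make a damaging adjuvant look harmless.

In horses, shaving and antiseptic scrubbing can leave microscopic ulcers and inflammation days later, in normal-looking skin. I would suspect this in donkeys. Clip gently and shave only immediately before biopsy. As that remedy is untested, first compare prepared, uninjected skin with untouched skin at 72 hours. If controls are ulcerated, finding no difference will not establish safety.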